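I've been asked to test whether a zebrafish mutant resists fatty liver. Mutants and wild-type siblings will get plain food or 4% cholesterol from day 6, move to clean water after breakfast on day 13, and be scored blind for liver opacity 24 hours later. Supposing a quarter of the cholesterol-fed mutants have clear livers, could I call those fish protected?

I'd be declaring something absent in animals that have hardly been taxed. A weakness that shows under demand is easily missed without it. An antifungal can similarly seem useless against Cryptococcus in air, yet inhibit it at the carbon dioxide level of tissue.

Here the demand is going without food, which may send fat from other tissues to the liver. One day is little better than none, and can leave about a quarter of ordinary responders clear. My "protected" mutants might simply not have darkened yet.

The fast needs to last about 48 hours, when nearly all ordinary responders show. I'll keep every group in food-free water until day 15, image at fixed illumination, and require the plain-fed fish to remain clear. Only then will I compare the genotypes' proportions of dark livers.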